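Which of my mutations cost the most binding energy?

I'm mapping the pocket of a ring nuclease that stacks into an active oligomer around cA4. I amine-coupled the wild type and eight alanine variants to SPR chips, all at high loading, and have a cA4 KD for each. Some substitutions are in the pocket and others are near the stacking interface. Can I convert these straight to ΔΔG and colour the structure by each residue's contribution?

Hold off, because those KDs may mix binding with catalysis. On a crowded chip, neighbours can assemble and cleave cA4, and the fit reads product loss as dissociation. KD is inflated by roughly 1 + f × kcat/koff, with f the fraction of bound ligand in active oligomers. That can mean tens of times, without evident tightening from stacking. Each mutation can change the factor, so one that merely slows cleavage can appear to improve binding.

Establish a sound wild-type baseline first.

1. Get non-cleavable cA4, fully 2′-fluoro if the ribose 2′-OH is the nucleophile. Incubate it with enzyme and verify by HPLC that it survives.
2. Make about six surfaces using twofold protein dilutions from 1 µM to 30 nM. Make sure Rmax, which is immobilised RU × ligand mass/protein mass, stays detectable.
3. Run both ligands on all six. Try single-cycle kinetics with threefold steps from 0.1 to 200 nM, injecting for 120 s and allowing 600 s for dissociation.
4. Graph the 1:1 KD against immobilised RU. This is the decisive test, since turnover makes the native KD drop on sparser surfaces while the analogue's stays put. If both move, look into avidity or mass transport.
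5. Use the native low-density plateau as the intrinsic KD and see that the analogue matches. If you lose signal first, give an upper bound and treat the analogue as a surrogate whose modification may affect binding.
6. Confirm with protein held by a single biotin on the stacking face opposite the pocket, which should hinder assembly.

Now measure every variant with the analogue and calculate ΔΔG = RT ln(KD,mutant/KD,wild type). Include interface variants even if they look monomeric by light scattering, since they may still assemble briefly and cut.

Don't rescale your old numbers. Support for this effect is narrow and on-chip cleavage is inferred, so only your own controls can establish its size.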